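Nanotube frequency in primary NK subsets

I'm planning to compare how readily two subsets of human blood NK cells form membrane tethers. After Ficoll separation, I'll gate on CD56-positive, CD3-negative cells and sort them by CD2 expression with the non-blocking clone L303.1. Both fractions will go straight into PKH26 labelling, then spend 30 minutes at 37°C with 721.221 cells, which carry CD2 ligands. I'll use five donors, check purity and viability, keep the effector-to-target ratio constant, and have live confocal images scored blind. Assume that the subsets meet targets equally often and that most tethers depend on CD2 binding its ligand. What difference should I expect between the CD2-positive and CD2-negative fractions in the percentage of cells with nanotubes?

My first thought is the sorting antibody, since it will still be on the CD2-positive cells during the assay. To erase the difference, it would have to prevent most ligand binding or remove most surface CD2. L303.1 is non-blocking, and a single soluble antibody without added cross-linker is unlikely to strip the receptor that quickly. Could it activate the cells instead? Triggering through CD2 generally needs antibody pairs or extensive cross-linking. Some Fc receptor engagement is possible, but I would expect it to be minor beside the stimulation that 721.221 cells already give both fractions.

Then I consider PKH26 and its salt-free diluent. Overlabelling can damage membranes, but both fractions get the same exposure, and the viability check should reveal serious harm. The dye labels lipid regardless of CD2, so tubes should be similarly visible in both. Ficoll, the CD56 stain and sorting stress are also shared, and might lower both counts without removing the contrast.

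I also wonder what else the sort separates. CD2-positive cells tend to include more CD56-bright cells, but these are usually only about a tenth of blood NK cells. With equal encounters and mostly CD2-dependent tethers, that should affect only the size of the gap.

I would therefore expect a clearly higher percentage of cells with nanotubes in the CD2-positive fraction, plausibly severalfold, with a low residual level in the CD2-negative fraction. As a rough illustration, if three quarters of tethers in positive cells require CD2, the difference would be about fourfold. The plan is sound for that comparison.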